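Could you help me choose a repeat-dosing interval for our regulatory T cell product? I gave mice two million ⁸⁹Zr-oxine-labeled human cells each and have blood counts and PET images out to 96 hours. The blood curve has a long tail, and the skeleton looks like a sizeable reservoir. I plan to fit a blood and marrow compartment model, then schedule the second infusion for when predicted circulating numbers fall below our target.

Hold off on fitting, because your tail and reservoir may largely be zirconium shed by dead cells. That could overstate blood exposure severalfold and make you space infusions too widely. A free-isotope control would show the problem but leave your curves contaminated.

Collect new model inputs, with animal approval for these steps:

1. Start intramuscular deferoxamine at 50 mg/kg half an hour before infusion. Repeat it three times a day through the last scan, alternating legs, so that shed metal is excreted before bone traps it.
2. Retain an unchelated arm to estimate the removable background.
3. Check that your live cells hold their label equally in drug and buffer, as they are expected to.
4. Run human-specific qPCR on blood, using %ID/g = 100 × cells per gram ÷ cells injected. The radioactivity and qPCR curves should have an area ratio near one. High correlation can hide a large error.

Fit the chelated data once they agree. Support for this approach comes from small, short mouse experiments, so count flushed marrow separately from bone before keeping that compartment.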